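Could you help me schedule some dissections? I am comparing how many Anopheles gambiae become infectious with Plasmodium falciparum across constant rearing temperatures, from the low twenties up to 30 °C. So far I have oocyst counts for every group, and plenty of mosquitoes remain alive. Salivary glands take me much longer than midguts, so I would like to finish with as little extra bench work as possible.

Spend your effort on the glands of the groups above 28 °C. In that range, many infections that reach the oocyst stage never put sporozoites in the glands, perhaps because the oocysts are cleared or fail to burst. At 30 °C, expect to lose something like six of every seven. Your midgut counts cannot reveal those later losses.

1. Dissect 10–60 mosquitoes daily per group, favouring the upper end in the hottest cages.
2. Keep going until the positive fraction stops increasing. At 30 °C, successful parasites have mostly finished by about day 11, so sample several days beyond that to confirm a plateau.
3. Divide each plateau by that group's oocyst prevalence. This is conversion, the probability that an established infection ever reaches the glands.
4. Report establishment, conversion and timing separately for each temperature, with uncertainty.

For the moderate groups, conversion is nearly complete, so borrowing a value close to one is reasonable if time runs short. The hot figure rests on limited evidence from one laboratory pairing, which makes your own measurement there especially worthwhile.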